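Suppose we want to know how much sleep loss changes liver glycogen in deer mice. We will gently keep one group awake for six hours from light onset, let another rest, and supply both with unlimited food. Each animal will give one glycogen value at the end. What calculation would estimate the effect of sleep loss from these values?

Glycogen reflects food absorbed and fuel spent. Assuming that effects roughly add,

awake mean − fed resting mean = S + H + N,

where S is the effect of sleep loss, H of handling stress and N of altered nutrition. Unlimited food doesn't make N zero. Laboratory mice can finish about 5% lighter than usual on nearly unchanged intake, although that comes from one lab's C57BL/6J males, and elsewhere intake can more than double.

For deer mice, therefore, begin by comparing intake and final weight with two baseline days and with resting controls. If neither moves, use the simple difference. If intake rises, equalize it and reweigh. If weight falls, add resting animals fasted to the same loss, confirming that they sleep. Calling the effect of their fast F gives

fasted resting mean − fed resting mean = F,

and so

awake mean − fasted resting mean = S + H + (N − F).

The bracket vanishes only if fasting mimics the nutritional change. That is unproven, particularly as weight includes water and gut contents. H remains regardless. Sample before rebound feeding, report both contrasts, and carry the last forward as the candidate sleep-loss effect.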